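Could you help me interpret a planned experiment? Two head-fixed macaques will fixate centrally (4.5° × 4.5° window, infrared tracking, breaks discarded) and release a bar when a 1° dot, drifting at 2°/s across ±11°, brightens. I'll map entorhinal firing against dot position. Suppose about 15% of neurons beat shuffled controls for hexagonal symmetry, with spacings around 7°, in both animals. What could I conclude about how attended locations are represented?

I first wonder whether the eyes could be drawing these maps, since entorhinal neurons can encode gaze and the monkeys may drift towards the dot. The window allows only ±2.25°, however, while the dot covers ±11°. Even following that used the whole window would shrink a 7° spacing to about 1.4° of gaze, and a more realistic bias of a few tenths of a degree would shrink it to roughly 0.2°. Gaze grids have spacings of several degrees, so the entire window would hold less than one period of a comparable grid. Small eye movements might add a broad firing gradient, but they are very unlikely to create a repeating hexagonal pattern. I can confirm that by mapping the same spikes against recorded eye position.

Next I consider whether slow firing fluctuations along a smooth path could mimic fields. They could beat a shuffle that scrambles individual spikes, but circularly shifting the spike train preserves that temporal structure. With that usual control and a 95th-percentile threshold, 15% is three times chance, and similar spacing in both animals makes an artefact less plausible.

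Finally, the dot is both the attended object and a visual stimulus. A simple sensory receptive field would not give a lattice across 22°, and detecting the brightening gives the monkeys good reason to track the dot covertly. This limits the wording more than the finding, although showing that attention is necessary would take an ignored dot for comparison.

I would conclude that a minority of entorhinal neurons carry a grid-like representation of a covertly attended target's location, with a spacing near 7°, and that this code needs neither locomotion nor gaze shifts to the target. With head and fixation fixed, I couldn't say whether the grid is anchored to the retina, head or screen.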